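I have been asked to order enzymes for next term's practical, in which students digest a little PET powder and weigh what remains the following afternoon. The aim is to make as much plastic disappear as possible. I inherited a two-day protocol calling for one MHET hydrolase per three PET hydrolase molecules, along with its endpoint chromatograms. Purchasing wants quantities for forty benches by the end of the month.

Before multiplying by forty, I need to know whether this recipe suits a 24-hour harvest. Even a little free MHET hydrolase can slow the attack on PET, and its reward, clearing inhibitory MHET, arrives late. A blend that wins at 48 hours could leave my students more plastic than the PET hydrolase alone. Their chromatograms would still look cleaner, so purity cannot settle this.

I will keep the PET hydrolase fixed and try helper ratios of 0, 1:6, 1:3, 1:2 and 1:1 by moles, at the class's powder loading. Aliquots at 12, 24, 36 and 48 hours will connect our timetable to the old protocol. I will total the moles of terephthalic acid, MHET and the diester BHET, multiply by 192.2 g/mol, and divide by the starting plastic mass. Then I will divide that conversion by the matching no-helper value.

If every blend scores below one at 24 hours, I will either skip buying helper or move the weighing to a time when a blend leads. Not every lab sees this behavior, so I will repeat the series before ordering.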